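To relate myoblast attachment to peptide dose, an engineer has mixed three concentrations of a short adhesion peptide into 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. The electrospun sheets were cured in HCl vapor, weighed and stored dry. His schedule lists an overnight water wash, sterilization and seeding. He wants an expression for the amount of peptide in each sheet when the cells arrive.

The peptide is only mixed in, and water comes first. Curing secures just the fibers, so final dose = loaded dose × retained fraction. Water drives that fraction down until cells attach as on peptide-free sheets, and heavier loading cannot compensate.

To keep the fraction high, immerse the dry sheets directly in corrosive 1 M NaOH for 12 hours at room temperature. Only then wash with medium until the pH matches fresh medium.

Why this works is unknown, so measure the fraction using fluorescent peptide and pH-matched standards: sheet content divided by sheet plus liquid content.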